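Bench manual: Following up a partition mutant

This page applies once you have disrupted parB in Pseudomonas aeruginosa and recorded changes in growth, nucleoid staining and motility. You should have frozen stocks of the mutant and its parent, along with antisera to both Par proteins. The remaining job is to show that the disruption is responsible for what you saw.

1. Plan to restore the original locus by sacB allelic exchange. Added copies can fail to rescue, probably because partitioning is sensitive to dosage.
2. Continue past the single crossover even if ParA and ParB blots look normal. That intermediate can retain both segregation and motility defects. Evidence for this is narrow, so keep yours for comparison.
3. Select the second crossover and sequence the locus, because only clean replacement tests causation.
4. Assay the revertant beside parent, mutant and integrant under identical conditions. Its recovery implicates the replaced region, whatever the integrant does.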